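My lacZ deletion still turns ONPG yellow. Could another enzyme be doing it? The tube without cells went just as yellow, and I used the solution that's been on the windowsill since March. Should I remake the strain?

Don't remake the strain. Your cell-free tube went equally yellow, so the ONPG has almost certainly hydrolysed on the windowsill, and there is no reason yet to suspect another enzyme.

1. Make fresh ONPG at 4 mg/mL in phosphate buffer at pH 7, and store aliquots in the dark at minus 20 °C.
2. Repeat with fresh assay buffer, testing the deletion, a lacZ-positive parent induced as usual, and a cell-free blank. Only the parent should turn clearly yellow.

If the blank still yellows, replace the powder. If the deletion exceeds a clean blank, restreak it and check by PCR before considering another beta-galactosidase.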